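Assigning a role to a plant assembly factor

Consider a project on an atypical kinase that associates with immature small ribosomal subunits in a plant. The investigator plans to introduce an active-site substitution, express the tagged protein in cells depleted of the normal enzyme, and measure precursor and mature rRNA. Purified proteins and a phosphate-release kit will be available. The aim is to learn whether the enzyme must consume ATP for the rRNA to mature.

Rescue data arise when a mutant does enough of an enzyme's job for the product to accumulate. In ribosome assembly, one ATP cleavage per particle may be enough. A phosphate-release kit sees only phosphate that leaves the enzyme, so it can miss a cleavage whose products stay bound.

Human RIOK1 D324A, nominally kinase-dead, probably performs such a cleavage. On matured 40S subunits, its active site contains density that fits ADP and a phospho-aspartate. A plant mutant might behave similarly.

First, prepare wild type, the mutant and a variant deficient in ATP binding. Set up each with and without particles, using enzyme in excess over alpha-labelled ATP for a single-turnover time course. The alpha label stays with ADP after cleavage.

Second, denature each timed sample, separate ADP from ATP, and count all the ADP. This step matters most, because it releases nucleotide held in the active site. Measure free phosphate in parallel.

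Third, compare the mutant with the binding-deficient variant. If it makes more ADP, stop treating it as unable to split ATP.

Fourth, for an active mutant, try comparing buffer, ATP and non-hydrolysable AMP-PNP on stalled wild-type and mutant particles. Human particles can be stalled by depleting RPS26, then incubated on beads in 70 µL with 1 mM nucleotide for 1 hour at 37°C. Reactions containing both ATP and 2 µg RPS26 are included, as the pair improves cleavage over either alone. Plant particles may need different conditions.

Finally, quantify mature/(mature + precursor) rRNA, for example after oligonucleotide-directed RNase H digestion and separation on a 12% polyacrylamide gel with 7 M urea. Stimulation by AMP-PNP argues against a need for hydrolysis. Measure factor release separately.

Call catalysis dispensable when only wild type makes ADP above the control and the mutant rescues at native levels without endogenous enzyme. Otherwise, report that a rescuing mutant supports maturation, and leave the hydrolysis requirement open until tested.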